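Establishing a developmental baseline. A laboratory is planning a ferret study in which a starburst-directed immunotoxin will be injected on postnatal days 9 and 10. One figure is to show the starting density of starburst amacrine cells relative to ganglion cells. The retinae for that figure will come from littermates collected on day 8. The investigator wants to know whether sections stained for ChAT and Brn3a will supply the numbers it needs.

Use ChAT and Brn3a as proposed, and report the counts as the normal starting values. Fix and cryosection the retinae, apply the two antibodies, and count labeled cell bodies in fields of equal length at matched distances from the optic nerve head. Starburst cells occupy both the inner nuclear layer and the ganglion cell layer, so tally both populations. Average the sections to obtain one value per animal.

A panel this narrow becomes misleading when it is offered as proof that an ablation was selective. In the central retina of developing ferrets, the starburst immunotoxin depletes horizontal cells as heavily as its target while leaving most ganglion cells, and neither of these stains shows that extra loss. Whether it comes from uptake of the conjugate or follows the death of starburst cells, it requires a treated eye.

Retinae collected on day 8 precede the first injection. They have met no conjugate and undergone no ablation. Prepare the baseline figure from the two stains, plotting ChAT-positive and Brn3a-positive cells per millimeter together with their ratio.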